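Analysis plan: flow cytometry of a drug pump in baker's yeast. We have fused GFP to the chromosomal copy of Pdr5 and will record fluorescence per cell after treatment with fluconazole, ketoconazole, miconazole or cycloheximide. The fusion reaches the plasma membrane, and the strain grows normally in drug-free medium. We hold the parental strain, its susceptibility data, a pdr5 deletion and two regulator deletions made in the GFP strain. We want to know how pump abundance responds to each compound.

Before any cytometry, measure minimum inhibitory concentrations (MICs) for the parent, GFP strain and pdr5 deletion together on all four compounds. Correct localisation does not establish function, and one azole cannot represent the others. A fusion may preserve resistance to one compound while lowering it severalfold for a near relative.

1. Use twofold dilutions spanning the deletion's MIC to double the parent's, with one fixed growth endpoint. If wells are scarce, keep every compound and trim the ranges. Centre the GFP strain's range near a quarter of the parental MIC and extend it to 1/32 or lower.

2. For each compound, calculate loss = parent MIC/GFP MIC and retained protection = GFP MIC/deletion MIC. A difference of one dilution counts only if it repeats.

3. Accept the reporter if protection is clear on every compound, even where it falls short of the parent. Eightfold protection is a rough guide with no validation as a threshold. Rebuild the fusion if it approaches the deletion, or if our aim changes to measuring native transport.

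4. Set exposures as fractions of the GFP strain's MICs, because a dose that the parent tolerates may arrest the reporter. Pilot a series from below 1% of the MIC upward, recording both growth and fluorescence, and choose each compound's window separately.

5. Compare the regulator deletions with the GFP strain from which they came. Comparison with the untagged parent would assign the fusion's defect to the missing regulator. Report the fusion's loss for every compound.

6. Before claiming a native dose response, measure PDR5 transcripts in the untagged parent, since a weakened pump may shift the induction curve.

Evidence for drug-specific tag effects is narrow and does not tell us how common they are. The opening comparison will show whether this fusion has one.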